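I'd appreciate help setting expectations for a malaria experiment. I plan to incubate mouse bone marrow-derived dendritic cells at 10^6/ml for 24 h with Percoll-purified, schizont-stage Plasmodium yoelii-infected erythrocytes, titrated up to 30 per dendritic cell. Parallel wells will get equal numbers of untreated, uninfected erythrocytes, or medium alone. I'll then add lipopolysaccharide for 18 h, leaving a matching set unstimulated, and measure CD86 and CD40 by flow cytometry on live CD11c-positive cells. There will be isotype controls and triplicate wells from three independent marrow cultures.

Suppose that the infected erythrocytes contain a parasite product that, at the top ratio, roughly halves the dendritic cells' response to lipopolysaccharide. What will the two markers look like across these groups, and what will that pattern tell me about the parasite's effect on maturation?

Let's imagine that we reported parasite-mediated inhibition, every control behaved, and we were still wrong. Working backwards, the step our controls cannot see is uptake. Dendritic cells engulf infected erythrocytes much more readily than healthy ones, so equal numbers added do not mean equal amounts eaten. Could a full cell simply be unable to mature?

To mislead us, that burden alone would have to remove something like half of the lipopolysaccharide response. But ingesting material and then maturing is the normal job of these cells, and particle-laden dendritic cells generally still raise CD86 and CD40 with a strong stimulus. Haem from digested cells could contribute some damping at the top ratio, but bulk alone is an unlikely explanation for so large an effect. Aged or opsonized erythrocytes would test this if we later pursue the mechanism, though they bring signals of their own.

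We might also ask whether the cells are merely dying. The live gate excludes dead cells, so we would need substantial selective loss or widespread injury, which should show up as poorer viability and recovery. Neither concern overturns the expected result.

So we should see low to moderate CD86 and low CD40 without lipopolysaccharide, with little change from uninfected erythrocytes and perhaps a small shift from infected ones. With lipopolysaccharide, both markers should rise strongly and similarly in the medium and uninfected groups. Infected erythrocytes should blunt that rise progressively, leaving about half at 30 per cell, measured against each group's own unstimulated baseline. If a control rises from 100 to 500 units, for example, the top dose would reach roughly 300, although the two markers need not fall identically. We can read this as dose-dependent, partial inhibition of lipopolysaccharide-induced maturation by infected erythrocytes, with the responsible product still to be identified.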